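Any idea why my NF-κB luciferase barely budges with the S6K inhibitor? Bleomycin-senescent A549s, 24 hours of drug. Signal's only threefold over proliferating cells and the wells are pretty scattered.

My best bet is that 24 hours of S6K inhibition has only a small effect on NF-κB, and your assay can't resolve it. With a threefold window, removing 30% of the senescence-induced signal lowers the total by just 20%, which scatter easily hides. I'd consider these causes in order.

1. The treatment is too short, or the drug's effect is small even with longer exposure. The mTOR pathway supports NF-κB largely indirectly, including through IL-1α translation, so an established response can take days to fade. Try 72 hours, plus an arm treated from bleomycin washout onward, refreshing the drug every 48 hours.
2. Noise is masking the effect. Senescent A549s transfect unevenly, and cells that escape arrest dilute the signal. Use a stable reporter pool, reseed equal numbers after induction, and read six wells per condition 7 to 10 days after bleomycin. Normalize to cell counts, since S6K inhibition can shift total protein and control luciferases.
3. The drug isn't fully inhibiting S6K. PF-4708671, for example, mainly inhibits S6K1 and leaves S6K2 active. Titrate against phospho-S6 Ser240/244. Avoid judging by S6K Thr389, which can rise even when the inhibitor works.

To separate these, run one plate with vehicle, your inhibitor, 100 nM Torin1 and an IKK inhibitor such as 2 µM TPCA-1, for 24 and 72 hours. Include a six-hour treatment with 10 ng/mL TNFα, skip the edge wells, and keep sister wells for phospho-S6 and IL6, CXCL8 and IL1B qPCR.

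If TNFα barely raises the signal, fix the reporter first. If TNFα works but TPCA-1 doesn't lower the senescent signal, your threefold difference may mostly reflect larger cells. If phospho-S6 persists, adjust the dose or compound. If the transcripts fall while luciferase stays flat, switch to qPCR and ELISA.

If phospho-S6 is gone and Torin1 lowers the transcripts but your inhibitor doesn't, the weak response is probably real, but it doesn't rule out S6K. In RAS-senescent fibroblasts, LY2584702 suppresses phospho-S6 yet lowers IL1A and IL1B much less than depleting the kinases does. That may not hold in A549s, so I'd try S6K1/2 knockdown once before moving on.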